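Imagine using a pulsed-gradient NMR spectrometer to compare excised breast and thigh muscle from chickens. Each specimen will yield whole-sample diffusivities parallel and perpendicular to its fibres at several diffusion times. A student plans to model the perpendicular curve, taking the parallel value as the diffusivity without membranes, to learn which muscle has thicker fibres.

What could mislead the student?

In random permeable barrier fits, excessive free diffusivity (D0) lowers diameter and raises permeability, and insufficient D0 does the opposite. Outputs can still look realistic.

How should D0 be chosen?

Fit each curve with all three parameters free, since ratios from human legs may not transfer. Then refit at the parallel value, at the fitted fraction of it, and below that.

What should be reported?

Omit permeability, which is unstable or largely tracks D0. Report the diameter order, rather than absolute sizes, only if every fit agrees.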